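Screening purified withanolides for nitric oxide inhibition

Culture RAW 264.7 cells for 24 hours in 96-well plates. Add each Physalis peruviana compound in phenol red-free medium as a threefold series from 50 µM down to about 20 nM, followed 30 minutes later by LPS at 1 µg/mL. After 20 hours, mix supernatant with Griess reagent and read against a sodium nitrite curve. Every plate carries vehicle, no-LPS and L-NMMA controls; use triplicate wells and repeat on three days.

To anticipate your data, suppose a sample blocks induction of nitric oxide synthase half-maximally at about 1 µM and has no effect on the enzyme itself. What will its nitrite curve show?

Let's imagine we report a potent inhibitor, every control looks fine, and we turn out to be wrong. Working backwards, the unseen step is cell survival. Dead macrophages make no nitrite, and the vehicle, no-LPS and L-NMMA wells never meet the test compound. Many withanolides carry a thiol-reactive enone and an epoxide, so toxicity over 20 hours is quite plausible at several to tens of micromolar, and sometimes lower.

How much would that move this curve? We have been given a real block of induction at about 1 µM. With an ordinary slope, nitrite is already down by roughly 85% at 5.6 µM, so killing cells there or above mostly lowers a signal that is near the floor. To shift the midpoint substantially, we would need considerable cell loss at around 1 µM too. That is possible for the most cytotoxic members, but we have no reason to assume it for this sample. For unknown hits, a viability reading on the remaining cells would settle the attribution.

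We can also check the timing. Resting RAW 264.7 cells contain little inducible synthase, and our compound arrives before LPS, so there is no meaningful pool of existing enzyme to keep producing nitrite. Blocking induction should therefore lower the 20-hour total roughly in proportion, even with catalysis untouched.

So we should draw a falling sigmoid against log concentration, with its midpoint near 1 µM. Assuming a slope of one, LPS-induced nitrite will be roughly 98% of vehicle at 23 nM, 83% at 0.2 µM, 62% at 0.6 µM and 35% at 1.9 µM, approaching the no-LPS baseline at 17 to 50 µM. The real curve may be steeper. A direct enzyme inhibitor could give the same shape, so distinguishing the mechanisms would take a synthase protein measurement or addition after induction.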